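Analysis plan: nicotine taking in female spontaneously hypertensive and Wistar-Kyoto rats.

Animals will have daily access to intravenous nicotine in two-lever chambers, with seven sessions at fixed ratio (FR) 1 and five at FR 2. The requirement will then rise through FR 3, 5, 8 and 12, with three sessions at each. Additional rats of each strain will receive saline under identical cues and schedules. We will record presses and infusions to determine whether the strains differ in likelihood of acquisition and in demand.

The conventional analysis removes all rats that miss either an intake or a lever criterion at the end of FR 2. This discards animals that take considerable nicotine but discriminate only later, possibly because unselective pressing is sufficient at low cost. It can magnify a strain difference and confines demand estimates to early discriminators. We will proceed as follows.

**Criteria.** Beginning at session three, each rat will be scored on its latest three sessions. Discrimination requires mean active presses of at least twice mean inactive presses. Intake requires mean infusions above the upper 95% confidence limit of same-strain saline controls in those sessions. The limit is mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom. Unlike a fixed cutoff, it reflects each strain's responding without drug.

**Advancement.** Patency will be confirmed after FR 2, and catheter failures excluded. Rats satisfying both criteria will advance. Crucially, so will rats satisfying intake alone.

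**Final status.** An intake-only rat that achieves discrimination across the three sessions at any higher ratio will be a late acquirer, with its demand data retained. The intake criterion will not be reapplied, since higher prices reduce consumption. Rats with low training intake, or no discrimination at any stage, will be non-acquirers.

**Reporting.** Strain proportions will be given after FR 1, after FR 2, and including late acquirers.

**Checks.** As this procedure has a narrow evidence base, we will tabulate failures by criterion, estimate demand with and without late acquirers, and compare intake among all rats and among acquirers. Controls will be scored on both criteria, because individuals can exceed a confidence limit for their mean.

**Interpretation.** A narrowing gap may indicate delayed discrimination, but will not establish equivalence. Price is confounded here with practice, exposure and age.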